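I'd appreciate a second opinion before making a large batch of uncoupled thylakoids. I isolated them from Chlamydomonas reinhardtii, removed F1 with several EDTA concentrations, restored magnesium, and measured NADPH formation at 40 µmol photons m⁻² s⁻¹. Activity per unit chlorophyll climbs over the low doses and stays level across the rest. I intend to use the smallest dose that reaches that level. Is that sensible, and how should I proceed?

Yes, go ahead with that dose. A level stretch like yours can mislead when the membranes come from cyanobacteria. There, EDTA washes away the surface-bound phycobilisomes as it removes F1, and in weak light the lost absorption offsets the faster electron flow. Those preparations need their antennae added back before the curve can be interpreted.

Chlamydomonas, however, is a green alga and has no phycobilisomes. Its light-harvesting proteins bind chlorophyll and sit within the membrane, where an EDTA wash leaves them. Your normalization is therefore reasonable, and you have no antennae to replace.

Repeat your chosen dose and its two neighbors on a fresh preparation, keeping illumination, chlorophyll and final magnesium the same. Subtract a dark control from each A340 slope. Alongside them, run untreated thylakoids with and without a chemical uncoupler to mark the coupled and uncoupled rates. If your sample approaches the uncoupled rate, scale up at the same membrane concentration. If it falls well short, look for residual F1 or handling damage.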